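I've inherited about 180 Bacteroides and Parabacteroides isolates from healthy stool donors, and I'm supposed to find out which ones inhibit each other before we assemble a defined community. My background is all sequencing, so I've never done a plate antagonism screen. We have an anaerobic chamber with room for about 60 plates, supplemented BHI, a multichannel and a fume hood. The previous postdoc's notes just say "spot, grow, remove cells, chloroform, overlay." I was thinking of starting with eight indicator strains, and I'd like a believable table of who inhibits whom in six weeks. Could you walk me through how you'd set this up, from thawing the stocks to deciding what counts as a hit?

I'd screen all 180 against your eight indicators, then retest the positives. At 12 spots per plate, that's 120 plates, or three batches with room for controls.

1. In week one, streak stocks on supplemented BHI containing hemin and vitamin K, prereduced overnight. Grow anaerobically at 37 °C for 48 hours, check purity and freeze working stocks in 96-well format. Choose reliable indicators spanning your commonest species, since many toxins target close relatives.
2. In week two, pilot the method and adjust the inocula to give thin, even lawns. Include producer-free plates, medium-only spots and, ideally, a known producer.
3. In weeks three and four, spot 3 µL of dense culture about 2 cm apart on dry plates and grow for 24 to 48 hours. Mark the orientation and each footprint, and photograph growth, so failed spots aren't scored as negatives.
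4. Remove the cells with a swab. In the hood, invert each agar base over chloroform-soaked filter paper in a glass lid for 15 minutes, then air for 30. Liquid chloroform dissolves polystyrene.
5. Return plates to the chamber for a few hours to reduce. Overlay with about 100 µL of log-phase indicator in 4 mL of reduced 0.75% BHI agar at 45 °C, pouring from a marked edge without swirling, and read at 24 and 48 hours.
6. In weeks five and six, retest positives from three independent cultures, widely spaced.

Record any clear streaks or detached patches too. Some Bacteroides peptide toxins diffuse poorly and seem to get swept along by the overlay, so the nearest spot may not be the source. Retest the possible sources one per plate, or every isolate from that plate if you can't trace the clearing.

I'd call a hit clearing that recurs in all three repeats, even if its shape varies, and is absent from producer-free plates. Record hazy clearing as weak, and poor growth as untested. Overlay each producer with itself too. Self-inhibition can mean acid or nutrient depletion, but keep those candidates, since these peptide producers can also inhibit themselves.

Eight indicators give you only part of the table, so test your community shortlist in all pairwise combinations alongside the retests. Overlays also miss contact-dependent killing by type VI secretion, which is common in these genera. Check any genomes for those loci, and follow up important pairs by coculture on agar.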